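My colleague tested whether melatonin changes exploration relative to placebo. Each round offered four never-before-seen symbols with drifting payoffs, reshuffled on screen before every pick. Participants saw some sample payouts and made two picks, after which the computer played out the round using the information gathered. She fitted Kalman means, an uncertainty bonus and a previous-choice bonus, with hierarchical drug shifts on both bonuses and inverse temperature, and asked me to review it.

People often repeat choices from several trials back, which can resemble uncertainty avoidance and obscure a drug's effect on exploration. Long runs with the same options therefore call for a decaying choice trace. Her symbols, however, last for only two picks. The first has no history, and the second has exactly one earlier choice, which her bonus already covers. A trace would merely rescale that bonus, and reshuffling prevents position habits from favouring any symbol. Her model is appropriate, and she should report the melatonin shift in the uncertainty bonus with its interval.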